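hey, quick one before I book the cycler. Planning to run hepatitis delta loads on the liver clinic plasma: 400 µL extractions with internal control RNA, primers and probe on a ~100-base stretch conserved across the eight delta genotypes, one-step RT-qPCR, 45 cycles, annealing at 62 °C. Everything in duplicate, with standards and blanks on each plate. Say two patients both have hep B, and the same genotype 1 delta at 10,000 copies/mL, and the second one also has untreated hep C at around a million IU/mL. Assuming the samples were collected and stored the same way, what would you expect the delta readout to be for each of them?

The only difference between them is the hep C, so the question is whether it could add signal or suppress it. It's roughly a few hundred times more abundant than the delta, but the viruses have unrelated sequences. A false signal would need both primers to bind close together in the right orientation, with the probe binding between them, which is very unlikely at 62 °C. The same goes for hep B, which supplies delta's envelope but has an unrelated genome.

Competition isn't a realistic problem either. That much hep C in 400 µL amounts to only picograms of RNA, far too little to strain the extraction or reverse transcription. Coinfection can alter delta replication in a patient, but you've specified equal loads, and the shared genotype means they should amplify alike.

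Go ahead and book it. Both should read about 10,000 copies/mL, or 4 log10, with Cts within roughly half a cycle to a cycle of each other and normal internal controls.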